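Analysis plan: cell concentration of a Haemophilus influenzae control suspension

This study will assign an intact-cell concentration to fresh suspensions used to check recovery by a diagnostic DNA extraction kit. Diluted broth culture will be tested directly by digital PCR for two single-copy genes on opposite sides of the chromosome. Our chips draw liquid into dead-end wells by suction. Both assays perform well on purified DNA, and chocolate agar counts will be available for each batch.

Cells will be partitioned before contact with PCR reagents. These reagents can lyse fragile bacteria such as gonococci, and we will not assume that this strain is resistant. Lysis in a conventional premix would separate the two genes, understate the cell input and flatter the kit's recovery. Working quickly would only reduce the contact time.

After confirming that the medium permits amplification and that a second addition causes no washout, we will partly fill the wells with cells in fresh medium, at about 0.1 per well. We will then add concentrated mix to about 1x, seal with oil and cycle, beginning with 10 minutes at 95°C. Cells that rupture once confined will still give double positives.

With qA and qB denoting the fractions negative for each gene and q0 the fraction negative for both, concentration equals ln[q0/(qA × qB)] × well count × dilution factor ÷ suspension volume in those wells.

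The benefit for this species is unproven. We will check it against premixed aliquots and plate counts across dilutions, using supernatant to assess free DNA.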